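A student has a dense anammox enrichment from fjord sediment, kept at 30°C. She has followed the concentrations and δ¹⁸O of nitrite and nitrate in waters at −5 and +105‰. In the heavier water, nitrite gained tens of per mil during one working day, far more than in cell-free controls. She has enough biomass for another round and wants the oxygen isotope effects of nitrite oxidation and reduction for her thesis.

A real isotope effect has the same value whatever the δ¹⁸O of the water, so estimates from different waters ought to agree.

**Question 1. Why should she avoid fitting both treatments together?**

Her cells exchange oxygen rapidly between nitrite and water. If the model misses part of that exchange, the label enlarges the error, and fitted effects can shift by several per mil. A shared fit forces a compromise that conceals the shift, however good the curves look.

**Question 2. How should she run and analyse the next round?**

She should divide each biomass batch among unlabelled, +25, +55 and +110‰ waters, with three bottles per level. The middle levels separate trend from scatter.

In her isotope mass balances, exchange changes δnitrite at the rate k(δwater + εeq − δnitrite). The equilibrium offset εeq is fixed near 12‰, and k is the measured abiotic rate plus a fitted biological rate. New nitrate has δ¹⁸O ≈ ⅔δnitrite + ⅓δwater − E, where E = ⅔εoxidation + ⅓εwater and εwater describes water oxygen incorporation.

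Above all, she must fit every bottle by itself and plot every parameter against δwater, pooling only if no trend appears. This includes E, which is more precise than its components but can still be biased.

**Question 3. What should she do if the estimates drift?**

She should refit with k fixed at a series of values common to all bottles, checking each effect because one may flatten while another does not. Remaining drift is reported as model uncertainty, since missed exchange is an unconfirmed explanation.

For natural-abundance use, she can favour near-natural waters, without assuming they are unbiased, and test sensitivity over the full range. Strong labels mainly constrain exchange, whose rate needs reassessing at field cell densities.

With or without drift, she should allow either sign and compare posteriors with priors. An imposed sign proves nothing, and an unmoved posterior mostly repeats her assumption.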